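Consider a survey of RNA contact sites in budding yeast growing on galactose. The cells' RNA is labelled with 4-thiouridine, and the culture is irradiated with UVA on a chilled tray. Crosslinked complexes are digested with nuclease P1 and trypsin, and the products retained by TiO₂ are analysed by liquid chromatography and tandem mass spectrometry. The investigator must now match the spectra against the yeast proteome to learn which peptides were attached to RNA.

Even a minimal search needs two adducts: 4-thio-UMP minus H₂S (+306.0253 Da), and the same species plus HPO₃ (+385.9916 Da). The specificity of P1 predicts only the former, yet the latter can be the most frequent product, and neither monophosphate nor dinucleotide settings will find it. Its resistance to protein phosphatase indicates that the nucleotide holds the additional phosphate. Because the supporting evidence is narrow, count both forms in each preparation, and check that the heavier one survives a lambda phosphatase treatment that depletes ordinary phosphopeptides.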